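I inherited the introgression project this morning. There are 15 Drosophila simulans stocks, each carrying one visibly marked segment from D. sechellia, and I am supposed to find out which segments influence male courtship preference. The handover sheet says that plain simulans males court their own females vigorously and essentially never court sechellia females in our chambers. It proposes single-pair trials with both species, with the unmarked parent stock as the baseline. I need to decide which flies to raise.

What would a real effect look like? If sechellia females deter males in several redundant ways, a segment that removes one objection will still give me no courtship. I need a female that males only partly reject. F1 hybrids are the natural candidate, provided they carry the sechellia pheromone, 7,11-heptacosadiene. I will check that, because without the donor cue they are useless to me.

First I will pilot sechellia, F1 and simulans females with the parent stock and a few lines. I want F1 females to be courted now and then but plainly disfavored. If sechellia females draw appreciable courtship after all, I can keep the original targets.

Next I need males carrying the whole relevant donor chromosome to favor F1 over simulans females. Otherwise I cannot say that my substitute measures the species difference.

For the screen, I will split every line evenly between F1 and simulans females. A male counts if he courts in three or more of 30 minutes. About 80 males per target per line should give 80% power for a large gap of 25 to 30 points, which means raising 2,400 males.

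The proposed baseline worries me too. A marker or foreign segment could make males generally sluggish, and against the parent stock that would resemble lost interest in simulans females. My score will therefore be internal to each line: the proportion courting F1 females minus the proportion courting simulans females. I will run Fisher's exact test per line, apply Holm correction, and look for positive scores that stand out from the other lines.

Any hit then gets simulans females perfumed with the pheromone or with solvent only, to see whether that cue explains it.

Support for this approach is slim and comes from another species pair, so my pilot matters. I will also see whether overlapping segments reproduce a hit, and I will not write off regions that show nothing.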